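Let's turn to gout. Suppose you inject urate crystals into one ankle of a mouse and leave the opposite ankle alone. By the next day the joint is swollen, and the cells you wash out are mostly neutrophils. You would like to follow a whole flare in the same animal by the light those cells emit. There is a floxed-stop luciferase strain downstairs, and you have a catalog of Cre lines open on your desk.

Pick your driver by how well the inflamed side stands out in a living mouse, and make LysM-Cre your first candidate. Many of you would have picked S100A8-Cre, because the catalog says neutrophils. But in neutrophil-rich uveitis, LysM is the one to use. S100A8 can leave the two eyes looking alike, even though the diseased globe shines once you take it out. Nobody has established why, though light from skin is a suspect.

Does that ranking carry over to an ankle? We don't know, and even for the eye the evidence is modest. So try both lines in a few animals. Take the flux from the injected ankle, subtract the opposite ankle, and divide by a fixed patch of fur. Do that afresh every session, because the background is bright and it wanders. If the whole mouse is several times brighter on Tuesday, comparing with Monday's raw reading will invent a flare.

Keep the line whose score climbs above baseline and saline controls and follows your flow cytometry. If that is LysM, remember that you are watching myeloid cells collectively, and must measure the neutrophil portion another way.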